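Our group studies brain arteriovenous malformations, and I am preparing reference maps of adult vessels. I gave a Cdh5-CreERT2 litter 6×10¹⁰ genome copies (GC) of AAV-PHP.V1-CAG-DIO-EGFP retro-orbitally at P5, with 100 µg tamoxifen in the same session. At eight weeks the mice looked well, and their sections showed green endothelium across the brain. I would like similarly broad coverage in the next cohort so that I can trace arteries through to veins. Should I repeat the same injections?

Images like yours arise when the vector enters many endothelial cells and tamoxifen-activated Cre switches on its cargo. Broad labelling is what an ordinary gene-delivery dose is meant to achieve.

Such doses become dangerous when the cargo is KRAS(G12D), because rare initiating events are enough to form malformations. With that construct on your schedule, even 1×10⁹ GC makes dozens of lesions, and adults with about two require only around 3×10⁷ GC. Your vector expresses EGFP, which does not drive those lesions, so there is no lesion count to hold down. A dose that small would leave most vessels unlabelled and defeat your tracing.

Repeat the injections at 6×10¹⁰ GC, keeping the same lot, age and tamoxifen schedule. Include a Cre-negative littermate to check for leaky expression, and monitor the animals as usual. Counterstain some sections for CD31 to measure coverage in arteries, capillaries and veins, so that you do not mistake an unlabelled stretch for a missing vessel. If you change lots, check coverage in one litter first.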